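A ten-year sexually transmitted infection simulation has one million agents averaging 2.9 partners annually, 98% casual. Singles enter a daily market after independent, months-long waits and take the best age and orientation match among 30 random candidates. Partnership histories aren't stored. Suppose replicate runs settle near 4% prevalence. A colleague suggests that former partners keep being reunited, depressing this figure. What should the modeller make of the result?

Your prevalence figure responds to how often infectious agents meet susceptible ones, the chance of transmission and the duration of infection. Reunions could lower it, because former partners often share an infection status, so a repeat pairing wastes an opportunity for spread. A low transmission probability or quick recovery could equally produce 4%, so the number alone cannot reveal reunions. We need to estimate how often the algorithm allows them.

With a million agents averaging 2.9 partners a year, roughly 8,000 enter the market daily. Because waits are independent and last months, a particular ex has roughly a 1% chance of entering on the same day, and then only about a 30 in 8,000 chance of being among the candidates. That is around three in 100,000 per ex per search. Even with the roughly 29 former partners accumulated by year ten, only about one search in a thousand would include any of them.

Age and orientation matching does favour an ex who appears, but it operates only after the random draw. Even if the ex always won, reunions would make up roughly 0.1% of pairings. Highly active agents would have somewhat more, but the concern really needs a tiny pool or couples returning together, and your design has neither. A contact loss can be amplified near the epidemic threshold, yet even twentyfold amplification would only move prevalence from 4.0% to about 4.1% once reunions were banned. A material change would need reunions in at least a percent or so of pairings.

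I would therefore take about 4% as the model's real result under its transmission and behaviour assumptions. With no reunions at all, you would see essentially the same figure, so there is no need to store partnership histories or penalise former partners.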